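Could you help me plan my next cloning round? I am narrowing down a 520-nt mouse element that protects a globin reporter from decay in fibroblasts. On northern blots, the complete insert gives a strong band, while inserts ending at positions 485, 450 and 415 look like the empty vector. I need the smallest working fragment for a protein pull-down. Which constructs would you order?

Most people would keep position 520 and start trimming the opposite end. That could leave your fragment needlessly long, because your three inserts may share a broken, nonessential structure that disables the working region.

Model the folding first. Order deletions that eliminate each downstream domain completely, with several ends spaced 5–10 nt apart just upstream of it. Use the shortest insert that repeatedly protects, even when longer ones do not. Such rescue is sparsely documented, so let your blots decide. Keep your present boundary if removing successive domains never restores protection.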